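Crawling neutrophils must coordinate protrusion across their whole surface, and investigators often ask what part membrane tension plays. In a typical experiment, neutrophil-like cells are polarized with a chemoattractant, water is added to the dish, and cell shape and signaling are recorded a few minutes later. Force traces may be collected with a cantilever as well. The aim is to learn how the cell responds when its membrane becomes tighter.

Such traces arise when a sticky cantilever draws a thin tube of membrane from the cell. When a single, fresh tube breaks, the force step F gives the apparent tension, T = F²/(8π²B), with bending rigidity B taken as 2.7 × 10⁻¹⁹ J.

This measurement matters because tension does not follow dilution proportionally. Stimulated HL-60 cells can accommodate a fall from 280 to 140 mOsm without losing polarity or detectably increasing tether force. At 70 mOsm, expect about double the tension and loss of the leading edge. How the cells compensate is unsettled.

The dose must therefore be found experimentally. Test additions of one to three volumes of water at constant chemoattractant concentration, measuring the same cells before and about five minutes after. Select the smallest addition that reproducibly raises force, and verify downstream effects by substrate stretch.

Laboratories have had differing outcomes, and moderate dilution may cause slight or fleeting increases. Check the response in your own system, and again whenever the cell type, stimulation, medium or timing changes.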